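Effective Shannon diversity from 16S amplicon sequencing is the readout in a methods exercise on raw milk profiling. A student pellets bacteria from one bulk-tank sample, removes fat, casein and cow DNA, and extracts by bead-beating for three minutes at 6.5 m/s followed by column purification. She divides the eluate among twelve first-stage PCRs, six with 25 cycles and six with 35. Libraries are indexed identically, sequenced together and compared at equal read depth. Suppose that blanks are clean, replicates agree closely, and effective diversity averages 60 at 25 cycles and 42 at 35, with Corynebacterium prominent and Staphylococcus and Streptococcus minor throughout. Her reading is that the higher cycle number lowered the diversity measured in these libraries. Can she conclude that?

Effective Shannon diversity describes how many sequence types appear among the reads and how evenly the reads are spread across them. A fall from 60 to 42 means that the 35-cycle libraries contain fewer types, less even proportions, or both. The issue is whether anything besides cycle number could produce that fall.

Extraction could distort the community. Bead-beating may lyse some organisms better than others, and removing fat and casein may discard attached bacteria, so minor Staphylococcus and Streptococcus signals need not mean that these genera were scarce in the milk. However, all twelve reactions came from one eluate. Any such loss preceded the split and cannot create a difference between the groups.

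Chance sampling of scarce template could make individual reactions differ, but six closely agreeing replicates per condition exclude this as the cause of a consistent gap. Reagent contamination could add types or introduce a dominant one, but the blanks are clean. The shared indexing procedure and sequencing run remove those batch differences, and equal read depth removes unequal sampling effort.

Additional cycles can generate errors and chimeras, which would tend to raise apparent diversity. They can also favour efficiently amplified templates, which would lower it. Both are consequences of cycle number, so they belong to the net effect being measured. The data do not identify the mechanism or establish which value is nearer the true diversity of the milk, but her statement claims neither and is confined to these libraries.

She can therefore conclude that the higher cycle number lowered the measured diversity, by about 30%, with no further control needed.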